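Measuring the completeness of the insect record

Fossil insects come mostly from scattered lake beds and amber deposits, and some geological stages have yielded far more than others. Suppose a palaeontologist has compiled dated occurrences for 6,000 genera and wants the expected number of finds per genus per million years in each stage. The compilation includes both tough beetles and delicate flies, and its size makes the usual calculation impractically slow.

At this scale, run PyRate with Gibbs sampling but omit Gamma preservation heterogeneity (-mG). Together they can give false convergence, probably through poor mixing: each replicate looks settled, yet their preservation rates differ widely. Without -mG, Gibbs estimates should closely match standard Metropolis-Hastings estimates, which you should verify on a subset. The problem is known from marine data, and its frequency is uncertain. Therefore overlay ten age-randomised replicates stage by stage before pooling, and treat large disagreement as suspected nonconvergence. Report that the model ignores preservation differences among insect lineages.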